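To pick wheat that will survive winter, breeders can freeze detached leaves and measure their chlorophyll fluorescence. The ranking is poor with freshly cold-hardened leaves and better with leaves gathered after weeks of frost, possibly because photosynthetic membranes need that experience to reflect the plant's hardiness. However carefully the freezer is programmed, a living sample arrives with a past that helps determine its score.

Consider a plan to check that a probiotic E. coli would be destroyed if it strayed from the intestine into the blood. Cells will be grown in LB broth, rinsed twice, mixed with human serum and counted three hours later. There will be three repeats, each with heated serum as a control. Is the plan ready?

Serum is this experiment's freezer, and the broth is its preceding weather. Every control addresses the challenge, while none asks whether broth-fed bacteria behave like intestinal ones. The wheat cannot tell us the direction of the error, but microbiologists know it: LB can overstate safety.

The plan needs another arm. A probiotic that dies in serum after LB can multiply there after growth in M9, a simple salts medium, with glucose. The reason is unknown. Grow the strain in both, using 0.4% glucose in the M9, test at the same growth phase, and let the higher survival decide. Bacteria from mouse feces resemble the M9 cultures in the few strains examined. Where possible, confirm with such cells, collected after five days in otherwise germ-free mice and tested without regrowth.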